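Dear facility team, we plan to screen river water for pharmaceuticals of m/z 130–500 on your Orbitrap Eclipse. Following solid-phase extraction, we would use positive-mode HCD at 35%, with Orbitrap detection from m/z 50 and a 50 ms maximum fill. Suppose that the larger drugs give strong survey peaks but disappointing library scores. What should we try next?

Dear colleague, a failure that tracks size, under a scan start shared by every compound, would make us examine the window itself. Settings that let very light ions through can disadvantage heavy ones, even within the stated range.

The older Fusion can show this above roughly five times the first mass, probably because it transmits only part of the range efficiently. Starting at 50 suits a Q Exactive, but there it can spoil spectra for precursors beyond 250. Labs report differing results, and we can't assume that the Eclipse shares the limit. If it does, your larger drugs would lack their most distinctive fragments and might be reported as absent.

Please send three standards spanning your range before altering the collision energy. We'll record them from 50, 70, 85 and 100, changing nothing else, and compare absolute signals for heavy fragments and residual precursor. If those stay level, keep 50 and try stepped energies of 10, 30 and 50%. If they increase, move the screen to about 85, or 100 if you need ions near 500, and we'll validate an additional scan from 50 for drugs below 250.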